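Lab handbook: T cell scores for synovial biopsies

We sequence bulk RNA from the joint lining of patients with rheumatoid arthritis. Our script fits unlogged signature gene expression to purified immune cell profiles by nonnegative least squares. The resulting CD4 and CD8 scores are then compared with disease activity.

1. Correlate the two scores across biopsies. Suspect Pearson r ≤ -0.3, because extreme genes can dominate squared error and shift signal between similar references.
2. If flagged, list each biopsy's most expressed signature gene. Trimming references misses genes that are extreme only in tissue.
3. Delete all listed genes from every biopsy and the reference, then refit. Repeat until r exceeds -0.3, merging the subsets only if this fails or markers run out.
4. Check against subset staining, because this heuristic comes from tumors and reaching the cutoff does not establish accuracy.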